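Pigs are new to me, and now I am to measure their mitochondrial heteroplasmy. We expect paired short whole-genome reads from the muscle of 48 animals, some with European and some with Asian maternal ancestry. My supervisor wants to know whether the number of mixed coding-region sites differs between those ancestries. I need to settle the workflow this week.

One reference would sit closer to one ancestry than to the other. In donkey coding regions, reads give far more mixed sites on the other deep clade's reference than on their own, even after strict filtering. That is not established for pigs, so I will treat it as a risk worth a small comparison.

I will map to the standard sequence, drop duplicates and quality-failed reads, and keep properly paired primary alignments above mapping quality 30. Consensuses at minimum base quality 20 and depth 5 will give me a coding-region tree for assigning lineages. For the unrepresented lineage, I will pick a quality-checked sequence near its root.

Next, a few pigs per lineage go against both references under identical settings, and I count sites with minor-base frequency of at least 0.15. Real heteroplasmy cannot change between those runs. Nearly unchanged counts would let me keep the standard reference. If the bias is present, I expect each pig to score lower on its own lineage's sequence, and I will then map all 48 to matched references before comparing ancestries.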